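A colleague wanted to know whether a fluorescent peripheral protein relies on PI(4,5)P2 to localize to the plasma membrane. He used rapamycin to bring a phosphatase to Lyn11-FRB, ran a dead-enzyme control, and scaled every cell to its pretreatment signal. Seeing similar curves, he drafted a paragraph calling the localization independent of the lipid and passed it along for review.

Similar curves can arise when the lipid is unnecessary, but also when the anchor has already dislodged the releasable protein. His control shares that anchor, and his scaling hides the starting deficit. This interference is sparsely documented, so he should look for it himself. At matched expression, he should compare unscaled 100 × membrane/(membrane + cytosol) with and without Lyn11-FRB, taking free EGFP as the minimum. He should also express constitutively active or inactive 5-phosphatase IV for about 14 hours without the anchor. Loss with only the active form would undermine his paragraph.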